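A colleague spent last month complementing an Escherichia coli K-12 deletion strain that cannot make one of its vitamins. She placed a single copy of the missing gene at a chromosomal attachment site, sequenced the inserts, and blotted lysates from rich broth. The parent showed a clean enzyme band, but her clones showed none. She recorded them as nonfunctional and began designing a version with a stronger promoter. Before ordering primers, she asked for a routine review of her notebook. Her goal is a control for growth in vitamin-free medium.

The entry "nonfunctional" goes beyond the data, and the redesign should wait. Cells need vitamins in tiny amounts, so a little enzyme may supply enough for normal growth while remaining invisible on a western. The parental band establishes only that the antibody sees parental amounts. By equating an empty lane with a null phenotype, she may be discarding clones that rescue almost completely.

I recommend the following work with the existing stocks.

1. She should retain every clone with correct junctions, an unmutated insert, a confirmed native deletion, and healthy growth in rich broth. Band strength should play no part.
2. She should name two or three of them in her notebook now and report all their outcomes.
3. She should repeat the blot with long exposures, a deletion lane, and a dilution series of parental lysate. This puts an upper bound on expression in broth, although expression in minimal medium may differ.
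4. She should wash the cells, deplete carried-over vitamin, and grow the clones beside the parent and deletion in vitamin-free medium. She needs similar starting densities and at least three independent experiments, with each curve normalized to its first reading.
5. She should calculate (clone − deletion)/(parent − deletion) from fold changes at a predetermined time. A score of zero indicates no rescue, and one indicates complete rescue. Differences between experiments provide the uncertainty.

A clone that repeatedly beats the deletion and comes close to the parent is a valid growth control. She can then write that growth was restored while the protein remained below detection, without claiming normal enzyme levels or vitamin output.

We have no measurement of how little of this enzyme is enough, so success is not assured. If the clones fail, she should check for an unrelated strain defect and then reconsider the promoter.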